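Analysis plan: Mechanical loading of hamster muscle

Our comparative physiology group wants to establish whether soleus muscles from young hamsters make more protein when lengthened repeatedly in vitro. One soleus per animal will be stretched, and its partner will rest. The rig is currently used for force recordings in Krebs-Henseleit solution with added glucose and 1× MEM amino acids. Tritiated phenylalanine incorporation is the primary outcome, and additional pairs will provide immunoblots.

A quick run in the existing solution could wrongly suggest that hamster soleus activates mTOR without making more protein. In mouse extensor digitorum longus, that pattern can come from the solution itself, whereas high-glucose DMEM allows both signaling and synthesis to rise. We could mistake a bath effect for a species difference.

**Medium.** All outcomes will be measured in DMEM with 25 mM glucose. We will not try to repair the buffer with one nutrient, because the relevant ingredient is unidentified.

**Validation.** Support for this choice is narrow and may not extend to hamster soleus. A pilot will check tissue viability and whether stretch raises incorporation. Phosphorylation alone will not count as success. The incorporation effect and its variance will determine group size.

**Incubation.** We will determine optimal length directly, since the mouse setting of about 13.5 mN may not transfer. Muscles will settle for 30 minutes at 37 °C in 95% O₂/5% CO₂, with fresh medium every half hour. Our starting protocol is 15% intermittent stretch for 90 minutes, with partners at optimal length. The final 30-minute bath will contain 2.7 mM total phenylalanine and 10 µCi/mL ³H-phenylalanine, and will be sampled for counting.

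**Processing.** Tissue will undergo three ice-cold PBS rinses, homogenization in 10% trichloroacetic acid, at least five pellet washes, and one hour in 0.15 M NaOH at 55 °C.

**Estimation.** Synthesis equals (cpm/mg protein) ÷ (medium cpm/nmol phenylalanine × 0.5 h). We will report the mean within-animal difference and its confidence interval.

**Signaling.** We will quantify p70S6K Thr389, 4E-BP1 Ser64, and, separately, total 4E-BP1. Treating both stretched and resting muscles with 150 nM rapamycin will test mTOR dependence.

**Decision rule.** Should only signaling increase, we will revisit the medium before enrolling more hamsters or declaring no effect. Any change of medium will require fresh signaling controls.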